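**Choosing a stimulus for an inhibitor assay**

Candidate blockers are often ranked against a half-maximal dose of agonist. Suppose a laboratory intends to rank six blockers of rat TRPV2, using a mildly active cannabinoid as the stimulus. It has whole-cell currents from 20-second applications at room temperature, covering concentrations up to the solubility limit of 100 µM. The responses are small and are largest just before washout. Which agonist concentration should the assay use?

Remeasure the curve first, because unfinished responses give an unreliable midpoint. Sensitize each cell with one agonist-free heat ramp to about 60 °C, then maintain 42 °C throughout dosing. Sensitization alone can leave room-temperature currents rising for minutes.

Let every concentration reach a plateau, subtract the warm baseline, and fit I = Imax/[1 + (EC50/c)^h] for concentration c and Hill coefficient h. Use that apparent EC50 to test blockers under identical priming and temperature. Support for this procedure is narrow, so verify that your highest doses level off. Otherwise, the half-maximal dose remains unknown.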